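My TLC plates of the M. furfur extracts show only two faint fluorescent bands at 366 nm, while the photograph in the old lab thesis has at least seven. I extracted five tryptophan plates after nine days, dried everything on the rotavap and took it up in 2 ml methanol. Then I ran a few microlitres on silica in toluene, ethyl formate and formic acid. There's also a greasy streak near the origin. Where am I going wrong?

Most likely you are loading too little of a dilute extract, with Tween or other lipid from the agar causing the streak. The thesis photograph may also show a much larger or partly purified batch, so check its methods before chasing all seven bands.

Try your existing sample first. Dry half, redissolve it in 100 µl methanol, spin it, and apply 2, 5 and 10 µl as narrow bands, drying between additions. Use fresh toluene, ethyl formate and formic acid at 10:5:3 in a tank saturated for 30 minutes, and let the plate dry fully before viewing. Run a little Tween 80 alongside. If more bands appear, loading was the main problem.

If the smear just gets worse, clean up the extract. Dissolve it in ethyl acetate, wash two or three times with water, using brine to break emulsions, and dry over sodium sulfate. Some Tween will survive this, so if necessary pass it through a short silica plug in ethyl acetate, or through Sephadex LH-20 in methanol. Check all fractions by TLC before discarding any.

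If a concentrated, clean sample still gives two bands, suspect weak production, especially if the agar was only beige. Nine days is on the early side. Grow about 20 heavily inoculated plates for 14 days at 30 to 32 °C, with 3 g/l tryptophan as the sole nitrogen source, and include an uninoculated plate as a blank. Blend the whole agar and extract it two or three times with ethyl acetate, since much of the pigment diffuses out of the cells. Take the cleaned residue up in about 0.5 ml. Isolates differ considerably, so use the thesis strain if it is still in the freezer. If yours stays pale on plain Tween 80 agar, try peptone-free mDixon with tryptophan, as some strains pigment much better on it.

Some of these indoles are light sensitive, so wrap everything in foil, keep the rotavap bath below 40 °C, and photograph promptly. A few seconds of exposure in a dark room can reveal bands you barely see by eye.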